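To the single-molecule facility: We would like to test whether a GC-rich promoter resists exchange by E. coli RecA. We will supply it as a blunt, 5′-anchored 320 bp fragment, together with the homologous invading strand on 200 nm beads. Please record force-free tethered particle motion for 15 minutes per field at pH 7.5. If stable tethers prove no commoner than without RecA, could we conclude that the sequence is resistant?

Reply: Your inference would credit the sequence with a failure, while the molecule also has a particular form: short, surface-attached and completely paired. That form is itself a poor substrate for invasion in these assays, probably because it offers no ready entry point. A negative result says little when an ordinary sequence would give it too.

Your fragment would be expected to show almost no exchange at this pH regardless of the promoter, so you could report a resistance that doesn't exist. Blunt targets manage only about 5% of encounters even at pH 6.5.

Please send a tailed version, along with an ordinary sequence built the same way. Keep the promoter within the paired region, and extend the anchored strand by 35–40 unpaired nucleotides at each end. Use the same tails for both targets, lengthen the invaders to complement them, and gel-purify the hybrids. The ordinary target should give 10–20% stable tethers over a background near 1%. Fewer full-duplex products from the promoter would then support resistance to exchange through it, though not to initiation within intact duplex.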